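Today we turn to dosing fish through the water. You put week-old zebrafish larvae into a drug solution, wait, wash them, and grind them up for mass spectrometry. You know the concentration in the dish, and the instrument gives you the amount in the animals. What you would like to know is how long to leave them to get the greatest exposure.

Most of you would say overnight. That assumes uptake and elimination keep the same rate constants, but these animals already have livers and kidneys at work, and levels can sink while the bath stays constant.

For valproate, remember one, three, one. Those are the rough relative levels at five minutes, one hour and eighteen hours. Even the three represents only two or three percent of a millimolar bath. Assume steady accumulation and you could overestimate the morning level more than tenfold. A lipophilic compound may enter far better and fall much less.

So sample those three times, and add half an hour, three hours and eight hours. Pool six or more larvae, on each of three days. Calibrate in larval matrix down to a thousandth of the bath, and measure carryover in fish you merely dip and wash. Fit a plateau only when you see one. If levels drop, examine the bath, the animals' health and the metabolites before naming a cause. Experience varies from lab to lab, so test this in your own larvae.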